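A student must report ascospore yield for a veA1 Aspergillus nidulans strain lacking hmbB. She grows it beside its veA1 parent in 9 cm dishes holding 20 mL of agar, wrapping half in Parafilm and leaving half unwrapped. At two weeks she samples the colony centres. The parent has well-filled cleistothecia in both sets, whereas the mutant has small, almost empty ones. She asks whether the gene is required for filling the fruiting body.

**1. Does failure in both sets settle her question?**

No. This mutant apparently needs an oxygen supply between those her two treatments provide, so both can fail while the tolerant parent thrives. She could be underestimating yield several hundredfold. The oxygen explanation is an inference from sparse evidence, so she should retain both treatments as comparisons.

**2. Which plates should she add, and where should she look?**

She should grow both strains on 40–45 mL of complete medium per dish, unwrapped throughout, in darkness at 37 °C. Colonies need free margins, because the few full-sized cleistothecia arise there. She should tally these separately from the miniatures and count spores from at least ten cleaned, measured bodies, checking microscopically that reddish granules are excluded.

**3. When should she harvest?**

She should use separate plates at two, four and six weeks. Contents grow from roughly a thousand spores to roughly a hundred thousand, but viability starts near 1% and disappears. Four weeks offers substantial yield with a few survivors. Her report should state volume, closure, age and sampling position.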